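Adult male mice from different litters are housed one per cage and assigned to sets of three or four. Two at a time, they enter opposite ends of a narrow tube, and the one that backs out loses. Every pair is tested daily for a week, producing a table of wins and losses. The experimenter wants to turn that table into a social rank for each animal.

Start with what produces a win. If one mouse beats another with probability p in independent contests, the winner repeats with probability p² + (1−p)². An established relationship pushes this toward one. Without one, it may stay near a half, yet counting wins still yields a ranking.

The tube probably reveals relationships while offering too little territorial contact to create them. For strangers that meet nowhere else, expect frequent reversals throughout the week. **The relationships therefore need to be built first.**

1. Match males within two weeks of age and about two grams. House them singly for five to seven days beforehand and throughout.
2. Stage resident-intruder encounters of 30 to 60 minutes under dim red light. Each pair meets once in each member's home cage, giving n(n−1) encounters, or twelve over about six days for four mice.
3. Time fleeing, avoidance, curling up and upright fending. Because yielding is relative to an opponent, calculate A/(A+B) from the two animals' defensive durations. A larger share predicts lower rank. Raw durations predict less well, and attacks and matched weights are poor guides.
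4. Run two tube round robins daily for at least seven days, reversing the animals' order in the second.
5. Track Elo ratings, which move most after upsets. Score stability between round robins from zero (all ranks change) to one (none do). Count each pair's consecutive repeats, resetting at reversals and capping at four, or three for trios. Compare both scores with simulated coin flips.
6. Require unchanged ranks for at least four round robins before any manipulation. Expect the top position to be steadiest.

This rests on C57BL/6J males in one laboratory, and results elsewhere are mixed. Longer tube testing alone might also work. Check your own reversal rates, using a time-matched tube-only group to separate territorial experience from practice.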